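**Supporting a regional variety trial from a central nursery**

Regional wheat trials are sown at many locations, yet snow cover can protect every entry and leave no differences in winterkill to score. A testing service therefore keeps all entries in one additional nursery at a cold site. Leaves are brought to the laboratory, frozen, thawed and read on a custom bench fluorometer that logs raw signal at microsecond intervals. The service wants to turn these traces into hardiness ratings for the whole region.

The value of the ratings depends chiefly on when the nursery is sampled. Collection straight after autumn hardening suits reporting deadlines, but gives weak predictions of survival. Collection in late winter, following weeks of frost and preceding spring growth, generally gives moderate to strong ones. Better instrumentation cannot supply the missing exposure.

**Preparation.** About ten leaves free of visible injury are pooled from each entry's replicates and bagged with ice as a nucleator. They are chilled in the dark at 1.5 °C per hour from 0 to −18 °C, kept there for four hours, and returned equally slowly to 2 °C. Thirty minutes of dark adaptation at room temperature precede the saturating pulse.

**Calculation.** Each trace supplies the initial signal Fo, the maximum Fm, and the values at 300 µs (F300) and 2 ms (FJ). These give the following quantities:

- φPo = 1 − Fo/Fm
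- VJ = (FJ − Fo)/(Fm − Fo)
- Mo = 4(F300 − Fo)/(Fm − Fo)
- TRo/CS = φPo × Fo
- ETo/CS = φPo × (1 − VJ) × Fo
- RC/CSo = φPo × (VJ/Mo) × Fo
- RC/CSm = φPo × (VJ/Mo) × Fm

The last four describe trapping, electron transport and reaction-center density, and high values earn high ratings. Because they scale with the signal, gain and geometry must stay constant.

**Quality control.** Within a species and date, entry means for all four must correlate negatively with dissipation, Fo − TRo/CS. Positive or inconsistent signs point to inadequate acclimation, and collection is repeated later. A passing run is next examined for positive correlations with (Mo/VJ)(1 − VJ), the electron transport per reaction center. A lack of correlation serves only as a caution about field damage.

**Scope.** These criteria are retrospective and rest on material from one cold site. They may fail in mild climates or with badly injured foliage, so consequential ratings should be verified against whole-plant regrowth.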